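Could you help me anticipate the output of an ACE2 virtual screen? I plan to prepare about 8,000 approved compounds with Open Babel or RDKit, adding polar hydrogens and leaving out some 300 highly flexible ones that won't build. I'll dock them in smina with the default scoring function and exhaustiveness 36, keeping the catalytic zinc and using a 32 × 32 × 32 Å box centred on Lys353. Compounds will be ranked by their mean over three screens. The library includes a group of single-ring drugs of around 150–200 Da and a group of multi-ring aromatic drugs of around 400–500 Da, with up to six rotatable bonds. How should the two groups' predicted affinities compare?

The main thing separating your groups will be how smina's default Vina function rewards contact. It sums favourable steric, hydrophobic and hydrogen-bond terms over atom pairs, so a drug with roughly 28–36 heavy atoms can collect much more than one with 11–14. The flexibility penalty offsets only part of that: six rotatable bonds reduce the score's magnitude by roughly a quarter relative to a rigid ligand, and the small drugs usually pay some penalty too.

I'd consider whether the search could miss good poses for the larger compounds in a 32 Å box. It would have to cost them around 2 kcal/mol consistently to erase the expected gap. With no more than six torsions, exhaustiveness 36 is reasonably thorough for that volume, and I'd expect most differences between runs to be a few tenths of a kcal/mol. That could shuffle neighbours in the ranking but is unlikely to reverse the groups. The very flexible compounds you omit don't bear on this comparison.

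The site could also limit the benefit of size. Lys353 lies on the fairly exposed spike-binding surface, where part of a large ligand may remain in solvent. However, your box includes plenty of surrounding surface and grooves, so the larger drugs should still make more contacts, without being forced into a pocket too small for them.

Expect the multi-ring aromatics to score clearly better, at roughly −7 to −9 kcal/mol against roughly −4.5 to −6 for the single-ring drugs, with limited overlap and the larger group enriched near the top. Those ranges are estimates and will depend on your receptor structure. Much of the advantage will reflect size, so it won't establish tighter real binding or inhibition of spike attachment. When choosing hits, compare each with compounds of similar heavy-atom count and check that its pose actually overlaps the spike interface.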